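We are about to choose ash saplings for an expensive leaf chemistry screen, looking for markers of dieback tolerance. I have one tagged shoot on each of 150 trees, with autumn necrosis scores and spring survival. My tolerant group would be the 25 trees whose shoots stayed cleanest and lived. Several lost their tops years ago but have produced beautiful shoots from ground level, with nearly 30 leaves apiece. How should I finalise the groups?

Take those dead-topped trees out of your tolerant group. Vigorous collar sprouts can stay clean and survive winter on highly susceptible ash, so your markers could simply reflect sprouting. Put shoots with more than 20 leaves in their own class, then choose trees using crown condition and ordinary branch shoots, retagging where necessary. Collect leaves from comparable branches too. Evidence for this effect is slight, so plot necrosis and survival against leaf count and origin within plots to check the cutoff. A healthy sprout does not demonstrate lasting resistance.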